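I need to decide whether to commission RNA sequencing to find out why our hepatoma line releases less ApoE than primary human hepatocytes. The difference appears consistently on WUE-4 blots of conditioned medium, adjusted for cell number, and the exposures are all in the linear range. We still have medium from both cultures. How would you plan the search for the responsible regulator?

Reblot both media after neuraminidase treatment before ordering any sequencing. Hepatoma cells can constitutively secrete sialylated ApoE, which WUE-4 underreports even on a linear, denaturing blot, so the shortfall may be only apparent.

Give matched aliquots enzyme or buffer for one hour at 37°C, extending this until the signal stops rising, and run them on one gel. Few cell lines have been examined, so use the buffer controls to see how much yours gains. Pursue a regulator of ApoE output only if the gap persists between the digested samples.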